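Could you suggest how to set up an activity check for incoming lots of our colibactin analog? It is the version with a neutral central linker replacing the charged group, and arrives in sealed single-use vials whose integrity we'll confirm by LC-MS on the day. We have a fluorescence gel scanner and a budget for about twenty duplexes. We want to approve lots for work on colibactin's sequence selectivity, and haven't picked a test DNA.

Decay in storage is the obvious concern, but your same-day LC-MS covers that. I would think harder about choosing a reference target for a molecule that has lost one of its recognition features. One feature can supply both the grip on a favored site and the barrier against competitors. Without it, the remaining scaffold's own tastes take over, and these may run the other way.

In colibactin, the positive center probably favors the electronegative AT-rich groove and fits poorly against guanine. With the native site as your only test DNA, you could reject perfectly reactive lots. With only a convenient high-yield duplex, you could approve a reagent that misrepresents colibactin.

Replacing that center can reverse the preference, leaving GC-centered sites strongly crosslinked and the native site barely so. Only one analog supports this, so establish how yours behaves once, before setting a routine.

Order matched duplexes, each with a single candidate site, covering single and double GC substitutions at central, reacting and flanking positions. Test the analog beside producing bacteria and an isogenic nonproducer. Set a subsaturating exposure on each agent's best substrate, rank crosslinked fractions within each agent, and map the reacting bases. Then use the analog's best duplex for lot checks, with the native duplex beside it. Approve it for selectivity work only if its rankings and reaction sites match colibactin's.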